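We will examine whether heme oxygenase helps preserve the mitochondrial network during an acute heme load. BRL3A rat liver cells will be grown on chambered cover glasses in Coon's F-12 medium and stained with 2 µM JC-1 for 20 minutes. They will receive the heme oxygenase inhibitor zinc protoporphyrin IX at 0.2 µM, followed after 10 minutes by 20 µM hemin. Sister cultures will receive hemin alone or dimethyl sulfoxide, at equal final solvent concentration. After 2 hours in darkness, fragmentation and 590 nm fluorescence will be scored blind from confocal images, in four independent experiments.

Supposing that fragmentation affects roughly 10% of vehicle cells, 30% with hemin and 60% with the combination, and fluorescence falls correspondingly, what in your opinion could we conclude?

The main alternative to consider is that zinc protoporphyrin damages mitochondria itself, since no culture receives it alone. To explain your result additively, it would have to fragment the network in roughly another third of the cells within two hours. That is unlikely at 0.2 µM, which can inhibit heme oxygenase but is well below the micromolar doses where off-target effects usually become troublesome. It adds only 1% to the porphyrin load, and darkness removes its most plausible route to injury, photosensitisation. Scoring the first scan of each field will preserve that protection.

Optical interference could also affect the 590 nm reading. However, hemin is equal in the two decisive groups, so its quenching should be similar, and zinc protoporphyrin's own emission near 590 nm would oppose the fall you describe. Neither readily explains a change in mitochondrial shape.

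You could therefore reasonably conclude that hemin fragments and depolarises these mitochondria, and that heme oxygenase activity limits the damage. An inhibitor-only well, which I would expect to resemble vehicle, would complete the argument. The result would not tell you which isoform is responsible, or whether protection comes from removing heme or from producing carbon monoxide and bilirubin.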